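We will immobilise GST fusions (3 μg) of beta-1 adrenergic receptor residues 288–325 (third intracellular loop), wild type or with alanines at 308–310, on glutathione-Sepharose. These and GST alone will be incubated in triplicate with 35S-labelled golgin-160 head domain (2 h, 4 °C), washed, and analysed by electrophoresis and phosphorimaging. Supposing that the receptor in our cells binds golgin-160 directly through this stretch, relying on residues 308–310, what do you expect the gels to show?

My first thought is what GST does besides anchoring the peptide. It dimerises and could crowd a 38-residue fragment or present it unnaturally. To change the result, it would have to hide the motif or create a binding site independent of it. This stretch comes from a long, probably flexible loop and should hang freely from the tag, so neither seems likely, and both fusions share the same presentation.

Next I consider the beads and washes. Sepharose and GST may retain a little label, which the GST lane will measure. Washing could strip a weak complex, but 3 μg is roughly 100 pmol of bait, or micromolar on the beads, in large excess over the labelled prey. Cold, brief washes should leave a detectable fraction. The sulfur label does not alter the protein's chemistry, and the roughly 30 kDa bait should run clear of the larger head domain.

I expect a clear labelled head-domain band, at roughly 45 kDa or somewhat higher, with the wild-type fusion, probably representing a modest fraction of input. The alanine mutant should give a much weaker band, possibly down to background, and GST alone should give little or none, despite similar bait loading.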